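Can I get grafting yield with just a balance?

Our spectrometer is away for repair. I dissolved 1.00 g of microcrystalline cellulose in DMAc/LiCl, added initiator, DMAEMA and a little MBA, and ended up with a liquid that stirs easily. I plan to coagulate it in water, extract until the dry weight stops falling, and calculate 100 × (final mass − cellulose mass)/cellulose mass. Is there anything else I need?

That calculation would credit the cellulose with the weight of every crosslinked PDMAEMA particle in the flask, and those could make up most of the gain. MBA can produce gel specks some 30 µm across without setting the liquid. Coagulation buries them, and because they never dissolve, reaching constant weight says nothing about their absence.

Get them out while the cellulose is in solution. Take a known fraction of the batch and add four volumes of water-free DMAc/LiCl. Give it ten minutes at roughly 1,450 × g, then decant through a 10–16 µm fritted funnel. If a microscope still shows specks, use more solvent and a longer spin. Now coagulate the filtrate, soak it for about five days with water changes, and vacuum-dry. Treat the sediment and an equal unseparated aliquot likewise, and report all three weights.

Treat the gain as provisional, because handling losses lower it and entangled chains raise it. When your spectrometer returns, check the sediment at 897 cm⁻¹. A band there means you removed cellulose too.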